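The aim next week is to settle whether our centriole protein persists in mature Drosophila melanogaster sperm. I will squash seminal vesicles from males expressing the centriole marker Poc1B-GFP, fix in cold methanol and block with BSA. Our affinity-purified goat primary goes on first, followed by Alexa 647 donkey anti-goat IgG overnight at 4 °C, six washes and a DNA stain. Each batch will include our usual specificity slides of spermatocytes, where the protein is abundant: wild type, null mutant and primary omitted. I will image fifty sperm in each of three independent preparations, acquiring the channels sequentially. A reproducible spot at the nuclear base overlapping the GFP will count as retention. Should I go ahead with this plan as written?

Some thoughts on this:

A spot at the nuclear base will count as retention, so what else could put one there? GFP bleed-through is implausible, because GFP and Alexa 647 are spectrally far apart and acquired sequentially. Random antibody aggregates would not repeatedly land on the centriole across 150 sperm, so I can dismiss those too.

Could antibody stick there systematically? The specificity slides contain spermatocytes, but the claim concerns mature sperm. By that stage, histones have largely given way to very basic packaging proteins, and the centriole has been remodeled within a dense junction between nucleus and tail. Alexa 647 is negatively charged, and an overnight incubation gives the conjugate ample time to bind such structures. The primary could also recognize a sperm-specific protein despite affinity purification. Clean spermatocytes cannot exclude either event, because they lack those binding sites. Would replication or GFP overlap help? Neither would, since a sticky structure would recur in every preparation, and anything within roughly 300 nm of the centriole would appear to overlap it.

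What if there is no spot? Staining an abundant protein in spermatocytes shows that the antibody works, but not that it can enter the compact sperm centriole. Methanol removes lipids without necessarily opening tightly packed protein. Poc1B-GFP is incorporated during development and fluoresces without any antibody reaching it, so a green spot with no far-red partner could mean either loss or poor access.

I would not go ahead quite as written. I am confident that the present controls leave both risks open, though I cannot say that either will occur. First, run the negative controls on mature sperm in each batch, both with primary omitted and from null males, treating a positive as provisional if the null makes no sperm. Second, stain parallel Poc1B-GFP sperm with goat anti-GFP and the same secondary to test access. A spot missing from those negatives would support retention, while a blank with demonstrated access would support loss of detectable protein.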